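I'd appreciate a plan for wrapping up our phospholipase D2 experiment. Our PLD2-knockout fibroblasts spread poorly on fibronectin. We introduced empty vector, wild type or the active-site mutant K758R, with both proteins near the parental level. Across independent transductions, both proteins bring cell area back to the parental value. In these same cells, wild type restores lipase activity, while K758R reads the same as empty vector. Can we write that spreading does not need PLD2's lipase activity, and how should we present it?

Yes, your comparison supports that reading, and you can finish with the constructs you have.

A lone catalytic mutant misleads when it fails to rescue. The substitution might have disturbed conformation or partner binding as well as catalysis, and you would then need to disable the enzyme through other domains to tell the explanations apart. Your K758R restores spreading. It evidently retains whatever the protein needs for this job, so there is no failure to explain.

Go ahead with the ordinary analysis.

1. Measure cell area at the same time after plating for parental cells and all three knockout derivatives. Use the same segmentation settings throughout, with sample identities hidden.
2. Average within each independent transduction, and use those averages as your replicates.
3. Calculate fractional rescue for each replicate as (mutant area − vector area) / (wild-type area − vector area). Report the mean and confidence interval, so readers can see how large a partial contribution from catalysis remains possible. A nonsignificant difference from wild type would not establish equivalence by itself.
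4. Show the immunoblot with the parental lane included, which documents that rescue occurred at a normal protein level.
5. Put the lipase measurements next to the spreading data, and state the assay's detection limit. Bulk assays can miss a trace of activity, but your mutant lacks an essential catalytic residue, was assayed in the relevant cells, and has no endogenous PLD2 to help it.
6. Keep the claim to the phenotype you measured. Other PLD2 functions may still need the lipase, and these data do not identify a binding partner responsible for spreading.

A suitable sentence would be, "Lipase-inactive PLD2 restored spreading in knockout fibroblasts, indicating that its catalytic activity is dispensable for spreading on fibronectin under these conditions."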